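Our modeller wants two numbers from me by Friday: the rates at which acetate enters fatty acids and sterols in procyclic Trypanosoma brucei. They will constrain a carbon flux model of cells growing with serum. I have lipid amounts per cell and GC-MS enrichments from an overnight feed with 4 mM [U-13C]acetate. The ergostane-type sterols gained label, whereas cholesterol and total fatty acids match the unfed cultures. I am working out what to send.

Most people would multiply each excess enrichment by its pool size and enter roughly zero for fatty acids. That would only scale up noise, and it could close a working pathway in the model. Fatty acids are five to ten times more abundant than sterols, so equal incorporation gives five to ten times less excess over natural 13C. Their abundance does not promise a greater inflow either, since scavenging can supply it.

My plan is therefore as follows.

1. I will divide expected tracer carbon by total carbon for each pool, taking the numerator from a radiolabel pilot and the denominator from our lipid amounts. If the result is near control scatter, the rate must come from 14C, which has almost no natural background.
2. I will label about 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate, matching glucose, threonine and leucine to the modelled medium.
3. I will extract the lipids, heat them in methanol and sulfuric acid (40:1) at 80°C for an hour, separate methyl esters from sterols by thin-layer chromatography, and count both bands.
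4. I will divide band dpm by the medium's dpm per nmol of total acetate, then by hours and cell number.
5. I will plot each sterol from parallel 13C cultures separately, checking that endogenous species are labelled and cholesterol is not.

For Friday, I can offer only a fatty acid ceiling. It equals the smallest detectable excess, as a fraction, times pool carbon, divided by two carbons per acetate and normalised to time and cells. I will later compare it with the radiolabel rate, which may well rival that of sterols.

The modeller also needs to know that retained label omits other precursors and carbon lost along the pathway. The dilution explanation is unproven, and longer labelling would help me probe it.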